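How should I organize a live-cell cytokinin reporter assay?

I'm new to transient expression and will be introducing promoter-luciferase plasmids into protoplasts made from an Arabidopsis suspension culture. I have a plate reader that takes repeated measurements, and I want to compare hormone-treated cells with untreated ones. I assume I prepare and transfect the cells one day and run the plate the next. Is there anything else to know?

Run the plate on the day you transfect, adding luciferin after about 6 hours and cytokinin after 7. Next-day cells shine more brightly, and their own genes still respond, but most of the reporter's induction can disappear. The likely reason is that luciferase collects all night without any hormone, leaving the induced light a small fraction of the total. Expressing readings relative to baseline leaves that fraction just as small.

Keep the washed cells at around 25°C. When the 6 hours are up, dispense at least four wells per condition from each transfection, with 200 µM D-luciferin. Measure every 5 minutes for an hour to verify that the wells match. Add 1 µM trans-zeatin or vehicle and keep measuring for as long as 10 hours. Summarize the treated and vehicle curve areas by both their ratio and their difference.

Only one culture underlies this advice, so try 4, 6, 8 hours and overnight with yours, choosing the clearest response relative to noise. Recheck if you switch to leaf protoplasts, another stimulus or a destabilized luciferase.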